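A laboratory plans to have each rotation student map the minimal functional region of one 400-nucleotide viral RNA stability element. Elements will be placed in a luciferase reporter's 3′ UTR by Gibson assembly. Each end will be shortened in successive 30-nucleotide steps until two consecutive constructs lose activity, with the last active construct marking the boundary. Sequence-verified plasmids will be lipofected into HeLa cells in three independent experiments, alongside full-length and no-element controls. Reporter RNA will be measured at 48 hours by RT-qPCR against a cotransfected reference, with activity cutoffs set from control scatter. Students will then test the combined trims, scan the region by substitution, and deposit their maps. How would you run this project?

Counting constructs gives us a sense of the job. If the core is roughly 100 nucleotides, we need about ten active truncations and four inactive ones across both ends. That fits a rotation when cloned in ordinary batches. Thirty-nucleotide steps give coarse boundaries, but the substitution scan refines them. Now we compare the step with the size of an RNA fold. Are two neighbouring failures separate evidence that we have entered the core? Their endpoints lie only 30 nucleotides apart, while one structured domain can exceed 100. Both could leave fragments of the same dispensable domain, and those fragments could mispair with an intact core. Activity might return once the domain is entirely gone, in a construct we would never make.

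In that event, our 100-nucleotide core could be reported as 200 or more. Repeating transfections would confirm the same failures, and neither combined trims nor local substitutions would reliably show that the whole domain can go. This need not affect every element to make the deposited maps unreliable.

Covering all 400 nucleotides from both ends takes about 26 constructs instead of 14, which is still manageable. I would have each student test that full series, continuing past failures, and set each boundary from the shortest reproducibly active construct. The combined trims and substitution scan can then follow as planned.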